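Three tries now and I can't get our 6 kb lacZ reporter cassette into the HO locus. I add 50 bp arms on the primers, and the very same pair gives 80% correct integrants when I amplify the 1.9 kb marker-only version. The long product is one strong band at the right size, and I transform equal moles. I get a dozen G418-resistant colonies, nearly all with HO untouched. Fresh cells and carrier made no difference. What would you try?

I'd first check that the long product really carries its arms, then lengthen them to about 500 bp if it does. Your primers are evidently fine, but products above 3 to 4 kb can have incomplete ends, and a gel won't show 50 bp missing from 6 kb.

That is only a suspicion until tested, so re-amplify dilutions of both purified products, plus a water control, with 20-base primers matching the outermost bases of the arms. The long primers would rebuild missing ends. If only the 1.9 kb version amplifies under conditions suited to 6 kb, remake the reporter with another polymerase, such as PrimeSTAR GXL, then retest and transform.

Even intact 50 bp arms become less efficient with long cassettes. Either way, correct events have probably dropped below a background that was always there, which has three plausible sources:

- Template plasmid may be carrying over, especially if it has a yeast origin. Use about 1 ng per PCR, treat with DpnI and gel-purify. Backbone PCR on your existing colonies, or loss of resistance after growth in YPD, will reveal it.
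- Yeast sequences in the reporter, such as its promoter or terminator, may direct it to their native loci, since they offer far more homology than your arms. Longer arms help, as does swapping any such sequence near an end for a heterologous one.
- Truncated products or random integrations may supply the marker. A lacZ PCR identifies colonies lacking the reporter, and gel purification reduces them.

For longer arms, amplify about 500 bp from each side of the HO insertion site using your strain's DNA. An intact product already overlaps those flanks by 50 bp. Join them by fusion PCR, or clone all three by Gibson assembly into a vector without a yeast origin and cut the whole insert out. Simply cotransforming the flanks is quicker, but still relies on short overlaps.

Transform 1 to 3 µg, recover for three to four hours in YPD, and plate everything on 200 µg/mL G418, with the marker-only cassette as a control. Check both junctions with one primer outside each arm, and confirm that lacZ is intact by sequencing. If your strain is diploid, rescreen the old colonies this way first, because the short wild-type band will outcompete a 6 kb product in heterozygotes.

If that fails, cut HO with Cas9, using a guide whose site is absent from the donor. With a break there, your existing 50 bp arms should be enough, provided they are intact.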